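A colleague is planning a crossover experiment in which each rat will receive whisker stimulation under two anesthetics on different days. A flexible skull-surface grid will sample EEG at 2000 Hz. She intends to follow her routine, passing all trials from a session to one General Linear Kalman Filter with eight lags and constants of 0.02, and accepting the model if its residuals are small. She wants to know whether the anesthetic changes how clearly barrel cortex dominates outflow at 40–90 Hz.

A hasty result could report that no site dominates, and blame an anesthetic for a tie created by the analysis. In whisker-evoked rat EEG at this rate, a joint fit with these constants leaves the known driver indistinguishable from its nearest rival. She should expect the same with her grid and crossover design. Small residuals offer no protection, as an excellent fit can accompany poor connectivity estimates.

The essential revision is to combine trials after fitting. She can retain 2000 Hz, both constants at 0.02, and eight lags, provided that her longest delay is 4 ms. She should filter each trial individually, calculate its squared partial directed coherence, and average those values for each rat and anesthetic. She can then compare barrel cortex's outflow lead between conditions within animals. Peak times will be less accurate and need checking against physiology.

Merely trimming lags or dropping to 1000 Hz will not repair her joint fit. Constants near 0.001 might, but that remedy is unproven and can miss brief connections. I recommend approving the plan with individual trial fits.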